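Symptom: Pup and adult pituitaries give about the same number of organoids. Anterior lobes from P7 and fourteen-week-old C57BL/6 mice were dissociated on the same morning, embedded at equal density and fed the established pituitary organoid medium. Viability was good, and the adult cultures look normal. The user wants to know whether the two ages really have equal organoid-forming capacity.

The usual first response is to add replicates under the same conditions. That only measures a biased comparison more precisely. The established medium was optimized for adults, and its rich mix of factors restrains neonatal outgrowth.

1. Make a second medium from the same base, keeping RSPO1, EGF, SB202190 and cholera toxin at their normal concentrations. Pup cells need all four.
2. Exclude FGF2, FGF8, FGF10, SHH, IGF-1, noggin, A83-01 and nicotinamide.
3. Plate each suspension in both media at 10,000 cells per dome, using three or more independent isolations per age.
4. Feed identically and count before the first passage. Judge the age difference chiefly in the simpler medium, and test whether it depends on medium, allowing for the paired cultures.

Pup counts should climb steeply while adult counts stay roughly level. If adult counts drop, the new ratio overstates the neonatal advantage.

The recipe has not been widely replicated. If it fails, remove factors from complete medium one at a time, retain those whose absence lowers yield, and try that combination at both ages.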